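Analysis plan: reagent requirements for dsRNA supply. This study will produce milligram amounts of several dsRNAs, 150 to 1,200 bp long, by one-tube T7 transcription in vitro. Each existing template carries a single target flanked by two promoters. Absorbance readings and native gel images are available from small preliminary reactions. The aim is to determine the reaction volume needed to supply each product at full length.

We will base volumes on redesigned templates, because inward-facing promoters yield severalfold less, probably through polymerase interference. Each new template will have two outward-facing promoters, each transcribing its own directly repeated target copy into three terminators. Products will receive DNase and RNase T1 before purification, since terminators with trimming give fewer apparent multimers than run-off. Production volume will equal the required mass divided by the pilot's purified, full-length yield per millilitre. Because the supporting evidence spans few conditions, we will run the existing templates alongside at equal molar doses and incubation times.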